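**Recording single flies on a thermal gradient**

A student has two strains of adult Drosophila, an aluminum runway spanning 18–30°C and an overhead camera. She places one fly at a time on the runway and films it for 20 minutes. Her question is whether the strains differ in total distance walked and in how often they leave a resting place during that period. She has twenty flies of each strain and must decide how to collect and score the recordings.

The choice of procedure follows from the quantity wanted. Lengthy tracking is usually unnecessary when the aim is one preferred temperature per fly. A solitary fly settles within roughly three minutes, so a single reading suffices, and further waiting only spreads the work across more hours or days. Here, however, the outcomes are distance and departures from rest. Neither can be recovered from one position, so the student should track the full 20 minutes as planned.

She should first calibrate the image in centimeters and let the gradient stabilize. Lighting, room temperature and humidity should stay constant. Before scoring, she should define rest by a speed threshold and a minimum duration, using the same values for both strains. Distance is the sum of displacements between successive frames, after tracking jitter is filtered out. A departure is counted whenever a rest ends.

With handling, about five flies fit into two hours, so forty require eight sessions on one runway. These should fall at the same time each day, with the strains alternating. Each fly contributes one distance and one count to the comparison.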